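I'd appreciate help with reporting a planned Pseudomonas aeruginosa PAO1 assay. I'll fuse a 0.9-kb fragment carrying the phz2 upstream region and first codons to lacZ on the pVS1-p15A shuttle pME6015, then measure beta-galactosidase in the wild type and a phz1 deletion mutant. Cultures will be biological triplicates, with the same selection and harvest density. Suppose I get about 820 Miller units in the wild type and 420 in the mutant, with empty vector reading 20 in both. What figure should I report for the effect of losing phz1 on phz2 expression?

Subtracting the empty-vector reading leaves 800 Miller units in the wild type and 400 in the mutant, a ratio of 0.50. Background is only about 5% of the lower reading, and both activities are readily measured within the linear range using ordinary reaction times.

The main question is whether several plasmid copies could create a difference absent from the chromosome. A pVS1 replicon runs at roughly five to ten copies per cell, adding perhaps a few tens of binding sites against regulator pools typically in the hundreds or more. Substantial titration is therefore unlikely. Phenazines, if they carry the signal, amount to roughly a thousand molecules per cell at just one micromolar and are replenished from the medium. Extra copies should raise activity in both strains and largely cancel in the ratio. For dosage alone to explain the result, deleting phz1 would have to halve the copy number, which is implausible with the same replicon, selection and harvest density.

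Pigment differences are also too small to matter. Tens of micromolar phenazine, diluted into the assay, would contribute roughly hundredths of an absorbance unit or less, against several tenths from o-nitrophenol. The equal empty-vector readings support this.

The figure to report is an approximately 50%, or twofold, reduction in phz2-lacZ expression on losing phz1 (400 versus 800 background-corrected Miller units), with the uncertainty from the triplicates. It should be described as the activity of a plasmid-borne translational fusion, which reflects transcription and translation initiation together.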